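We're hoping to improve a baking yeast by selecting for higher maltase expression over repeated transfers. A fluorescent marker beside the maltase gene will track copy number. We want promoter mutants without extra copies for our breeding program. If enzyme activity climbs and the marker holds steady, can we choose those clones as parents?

Count the maltase gene directly first. In galactose-selected E. coli, a selected gene can amplify while its neighboring marker stays unchanged, even with a flanking repeat deleted. Treat that as possible, though unestablished, in your yeast.

Grow candidates and ordinary-looking siblings in selection medium. Run triplicate genomic qPCR for maltase and a distant reference, and calculate E_maltase^ΔCt / E_reference^ΔCt, using each gene's ancestor-minus-clone Ct difference and its amplification factor E from a dilution series. Sequence the promoter too. Breed from clones with a ratio near one and an altered promoter.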